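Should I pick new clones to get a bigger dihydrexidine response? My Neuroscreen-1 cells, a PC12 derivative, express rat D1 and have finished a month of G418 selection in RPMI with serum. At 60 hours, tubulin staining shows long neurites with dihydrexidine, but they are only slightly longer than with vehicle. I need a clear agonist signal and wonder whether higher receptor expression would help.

Those long neurites in vehicle are the giveaway. PC12 derivatives release dopamine, which probably keeps your D1 active, and selection does not cure that. Before recloning, raise and seed cells under 10 µM haloperidol to silence the receptor. Remove it with thorough washes next day, then compare dihydrexidine with vehicle for 60 hours, both continuously in 10 µM reserpine to empty the cells' dopamine stores. Your signal is the difference in length per cell. The recipe derives from one engineered line, so pilot it for healthy cells, short baseline neurites and strong agonist-driven growth.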